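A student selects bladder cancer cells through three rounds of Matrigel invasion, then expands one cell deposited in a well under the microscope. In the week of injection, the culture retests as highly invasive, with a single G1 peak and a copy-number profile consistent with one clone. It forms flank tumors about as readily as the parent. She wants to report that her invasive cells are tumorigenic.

Question 1. When can tumors from a selected line be credited to the wrong cells?

Answer. This happens when an uncloned pool retains parental-like cells that take over in the animal, even though the pool keeps its trait in culture.

Question 2. Does that apply here?

Answer. It does not. Her culture descends from one cell and was just verified, so selection left no parental-like companions in it.

Question 3. How should she proceed?

Answer. She should compare tumor incidence and growth as usual, without tracking subpopulations, and report that this invasive clone forms tumors in these mice.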